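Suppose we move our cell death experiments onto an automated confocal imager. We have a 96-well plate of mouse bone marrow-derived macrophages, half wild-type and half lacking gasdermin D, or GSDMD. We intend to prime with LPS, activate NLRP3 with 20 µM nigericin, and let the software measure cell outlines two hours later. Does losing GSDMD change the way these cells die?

Your software may faithfully measure a misleading shape. Nigericin can swell the knockouts even while their apoptotic caspases are active, so they resemble pyroptotic wild-type cells. With ATP, they shrink and form apoptotic bodies. Could a caspase-3/7 channel sort this out? Positivity alone cannot, because pyroptotic cells light up too.

So prime for three hours with 100 ng/mL LPS and score shape after 5 mM ATP. Give some ATP wells an NLRP3 inhibitor, since ATP can cause blebbing without the inflammasome. Add the reporter and 0.1 µg/mL propidium iodide two hours before the trigger, then image for several hours from stimulation. A reporter signal well ahead of dye entry supports apoptosis.

Laboratories get different results here, so put both triggers and LPS-only controls on your first plate, in both genotypes. If nigericin-treated knockouts shrink and light up well before admitting dye, keep nigericin. If reporter-positive knockouts swell with nigericin but shrink with ATP, and the inhibitor prevents lasting fragmentation, give your software the ATP images.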